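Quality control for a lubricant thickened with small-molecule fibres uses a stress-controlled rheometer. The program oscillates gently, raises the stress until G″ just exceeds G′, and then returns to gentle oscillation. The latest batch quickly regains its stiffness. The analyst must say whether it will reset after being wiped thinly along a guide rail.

**1. What should the analyst look up first?**

She needs the strain actually reached. Fibre networks can flow while remaining largely intact, even at fifty times their crossover strain.

**2. Why does that matter for wiping?**

Wiping imposes several hundred percent or more, which can leave an apparently self-healing gel lastingly soft.

**3. How should the program change?**

She should drive separate fresh loadings to measured strains of 100% and 700%, with matching shear and rest times, and compare 100 × recovered G′ / initial G′. The severe figure counts most. That upper strain is provisional, so she should try neighbouring values too.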